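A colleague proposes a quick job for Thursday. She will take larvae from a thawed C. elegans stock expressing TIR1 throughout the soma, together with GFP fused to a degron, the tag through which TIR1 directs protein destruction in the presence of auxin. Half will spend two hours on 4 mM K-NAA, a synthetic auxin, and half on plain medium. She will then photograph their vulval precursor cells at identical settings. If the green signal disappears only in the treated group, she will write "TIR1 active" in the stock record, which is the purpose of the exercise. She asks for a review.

The plan is sound. The choice of auxin becomes a concern when someone draws a biological conclusion from an absent, mild or stage-specific defect. For example, in worms with TIR1 across the soma, removing the nuclear receptor NHR-25 halts most larvae on the natural auxin IAA at 4 mM, and halts none on the same dose of K-NAA. A claim about what a protein does in development can therefore depend on which compound went into the agar.

Her stock record makes no such claim. It says only that TIR1 works, and disappearance of the reporter shows that directly. IAA and K-NAA clear degron-tagged GFP equally well in vulval precursor cells, the very cells she will photograph, so a second set of plates would add nothing to her answer.

The details are also right. Two hours allows for the slower TIR1 constructs, the untreated larvae show how bright the reporter should be, and fixed camera settings make the images comparable. She should run it on Thursday with K-NAA alone and mark the stock as active if the signal clears.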